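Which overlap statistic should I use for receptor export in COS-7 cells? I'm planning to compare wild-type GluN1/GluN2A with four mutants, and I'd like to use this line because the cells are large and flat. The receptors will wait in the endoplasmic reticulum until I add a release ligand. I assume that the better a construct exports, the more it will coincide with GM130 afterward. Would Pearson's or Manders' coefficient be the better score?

A receptor can be exported normally without ever looking concentrated in the Golgi. GluN1/GluN2A does this in HEK293 cells, appearing at the surface roughly an hour after release, so either coefficient could make a healthy receptor look stuck. Not every lab gets the same result, and COS-7 is a different line, so find out how your wild type behaves first.

1. Place the ARIAD retention module and extracellular mNeonGreen on GluN1-1a, which cannot exit alone. Transfect one part of this to two parts untagged GluN2A, and wait about 24 hours.
2. Add 1 µM ligand and collect parallel wild-type coverslips for surface and Golgi staining at 0, 15, 30 and 60 minutes. Run GluN1/GluN3A as your Golgi control, since it accumulates there by about half an hour in HEK293 cells.
3. For surface staining, fix in 4% paraformaldehyde for seven minutes, leave out detergent, apply anti-mNeonGreen and a spectrally separate secondary, and fix again.
4. On permeabilized coverslips, divide mean receptor intensity within the GM130 mask by the mean outside it. Colocalization is usable only if this rises for your own receptor. A flat control or an absence of surface arrival calls for troubleshooting release and staining.
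5. Compare the mutants by surface staining after an hour of ligand. Give each a no-ligand partner, and include ligand-treated GluN1-1a alone. Both controls should have essentially no surface label.
6. Score at least 50 cells per condition over independent transfections, dividing background-corrected surface signal by native mNeonGreen. Scale to released wild type, take logs, and analyze with variant and ligand as factors.

The score reflects net delivery, so follow up with antibody uptake wherever internalization might account for a difference. Once you have seen wild type arrive in COS-7 cells, make the one-hour surface measurement your main comparison, since it works whether or not the Golgi lights up.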